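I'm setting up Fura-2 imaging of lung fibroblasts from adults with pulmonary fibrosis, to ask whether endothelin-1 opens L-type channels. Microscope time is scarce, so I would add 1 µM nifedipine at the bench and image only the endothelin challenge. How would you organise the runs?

Fura-2 responses are measured against the opening ratio, which includes anything pretreatment has already done. Nifedipine alone raises that ratio in foetal WI-38 fibroblasts, confounding apparent block. Whether fibrotic cells follow suit is unsettled.

Image two minutes first, then the entire nifedipine incubation at your working illumination, with vehicle on sister coverslips. Keep pretreatment if nifedipine leaves the trace flat and blocks depolarisation-evoked entry. If it alone causes a rise, omit it and try exchanging about 50 mM NaCl for KCl. Claim L-type involvement only when an unrelated blocker, quiet alone, reduces both potassium and endothelin responses.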